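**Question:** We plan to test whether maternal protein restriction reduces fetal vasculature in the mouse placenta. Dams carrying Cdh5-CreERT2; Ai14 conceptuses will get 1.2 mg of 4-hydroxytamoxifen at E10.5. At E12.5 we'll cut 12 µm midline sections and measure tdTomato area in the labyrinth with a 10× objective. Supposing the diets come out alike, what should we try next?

**Best answer:** Before adding animals, notice that one signal decides what counts as a vessel, and it earned its reputation in other organs. New surroundings can contain other sources of the same signal. In stool from people with short bowel syndrome, several genes used to detect a bile acid pathway turn up even when its products are nearly absent, probably because other bacteria carry similar genes.

Your other source is trophoblast, which inflates the apparent vasculature and could hide a real loss. With your schedule, the driver labels sinusoidal giant cells and the first syncytial layer, SynT-I, probably because they express Cdh5. SynT-II stays unlabeled. Red therefore borders maternal blood spaces, besides marking most fetal endothelium and about 70% of hematopoietic progenitors.

So restain. Combine tdTomato with MCT1 for SynT-I and MCT4 for SynT-II, and resolve the layers by confocal microscopy. MCT4 alone would falsely suggest that trophoblast is spared. Then stain adjacent sections for Endomucin or CD34, and compare the diets using the vessels that this stain defines.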